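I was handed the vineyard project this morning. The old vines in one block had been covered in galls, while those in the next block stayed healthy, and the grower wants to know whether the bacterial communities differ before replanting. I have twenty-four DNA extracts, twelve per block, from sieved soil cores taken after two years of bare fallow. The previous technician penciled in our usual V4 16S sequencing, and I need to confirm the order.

The first thing to settle is what the DNA was extracted from, because that decides the protocol. Mine came from sieved, long-fallow soil, so the usual V4 order should be fine.

The mention of galls did make me pause. Ground gall tissue yields mostly plant DNA, and general primers copy its chloroplast and mitochondrial rRNA genes until bacteria barely register. With that material, I would pilot 799F/1193R with size selection. If host reads stayed high, I would add host-matched blocking oligos with 3′ C3 spacers to the first PCR. But these cores contain no mass of vine tissue. Blockers would have almost nothing to act on, and changing region would make our earlier soil data harder to compare.

I will quantify the extracts and try a dilution of a few, since soil can carry PCR inhibitors. Then I will amplify all twenty-four with our V4 primers and a high-fidelity polymerase, keeping the cycle count modest and including a blank. After bead cleanup, I will index, pool and sequence both blocks together. Every sample gets identical treatment, because primer choice alone can shift the apparent community considerably.

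When the reads arrive, I will quality-filter and classify them, inspect the blank, and remove any stray organelle sequences. Labs have mixed experiences with how much plant signal primers let through, so I will check the bacterial fraction f in that routine output. I expect it to be close to one.

Next I will find the depth D where the rarefaction curves level off. I should not borrow a figure from galls, as soil is usually much richer. Each sample needs D/f filtered reads, which here is essentially D.

Finally, I will compare the blocks at equal depth with weighted UniFrac and PERMANOVA, remembering that a difference would not prove a link to the galls. I am confirming the order as written.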